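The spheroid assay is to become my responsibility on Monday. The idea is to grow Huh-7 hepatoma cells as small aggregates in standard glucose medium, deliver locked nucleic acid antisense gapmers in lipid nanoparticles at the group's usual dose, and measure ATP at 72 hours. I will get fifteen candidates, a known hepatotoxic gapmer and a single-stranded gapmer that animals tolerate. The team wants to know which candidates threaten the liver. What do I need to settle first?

I need to know whether a healthy-looking spheroid means much in this medium. In Huh-7 cultures dosed by calcium-enhanced uptake, one gapmer whose liver-targeted form harms mice kills markedly more cells when galactose replaces glucose. I can't assume the same of spheroids given nanoparticles, but if it applies, our routine would make dangerous candidates look too gentle.

So my first plate will compare matched media, one with glucose and one glucose-free with 10 mM galactose. Each gets untreated spheroids, the toxic control and the tolerated control at our usual dose. I don't need extra calcium, since the particles handle delivery.

At 72 hours I'll subtract cell-free blanks and divide by untreated spheroids in the same medium. Otherwise I could mistake slower growth for killing.

If untreated or tolerated spheroids suffer, I'll adjust the medium or dose. If the toxic control is silent in both media, I'll check uptake and extend exposure. Once the controls behave, the fifteen go into galactose if it separates the controls better, and into glucose if it doesn't.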